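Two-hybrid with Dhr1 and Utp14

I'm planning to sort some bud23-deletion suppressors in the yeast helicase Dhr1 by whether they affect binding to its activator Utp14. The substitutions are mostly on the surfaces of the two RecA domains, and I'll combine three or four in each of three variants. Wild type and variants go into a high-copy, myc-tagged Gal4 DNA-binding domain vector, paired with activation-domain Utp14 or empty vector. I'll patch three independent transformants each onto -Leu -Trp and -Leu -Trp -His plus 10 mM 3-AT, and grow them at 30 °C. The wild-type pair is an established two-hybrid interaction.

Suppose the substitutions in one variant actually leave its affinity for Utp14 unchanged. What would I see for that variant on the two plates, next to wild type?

A Gal4 two-hybrid assay works best with soluble proteins that fold as fusions, reach the yeast nucleus and do not activate transcription alone. Dhr1 and Utp14 are native yeast nuclear proteins, and their established interaction shows that the wild-type pair suits the method. Comparing variants adds the assumption that each supplies a similar amount of folded bait.

Three or four substitutions could together destabilise Dhr1, lowering reporter output despite unchanged affinity, and 10 mM 3-AT would expose a large drop. However, these changes are mostly on the surface, where substitutions usually cost little stability. They were also recovered as suppressors in an essential helicase, so each is compatible with folded, working protein. Combining them is less certain, but high-copy expression and a patch growth readout should tolerate modest differences. Abolishing growth would probably require a severalfold loss of bait, which is possible but unlikely here. An anti-myc blot would be useful for interpreting any variant that does fail to grow.

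Excess mutant helicase might also interfere with ribosome assembly and slow growth generally. Functional suppressor alleles are poor candidates for strong dominant toxicity, particularly with endogenous Dhr1 present, and such an effect would be visible on the histidine-containing plate too.

The variant with unchanged affinity should therefore look like wild type. On -Leu -Trp, all three transformants should grow with either Utp14 or empty vector, since that plate selects only for the plasmids. On -Leu -Trp -His with 10 mM 3-AT, the variant paired with Utp14 should grow about as well as the wild-type pair, while the empty-vector pairings should show little or no growth. That would score as retained interaction, although patches cannot resolve small affinity differences.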